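Plate screens for β-lactamase inhibitors are designed to find soil bacteria that make a resistant lawn vulnerable to penicillin again. The customary penicillin dose reveals prolific producers. Modest ones may show only at ten times that dose, probably because partly blocked enzyme still copes with a little antibiotic.

Neuronal tracing has a comparable blind spot. One vector, heavily diluted, triggers fluorescence from another. At a dilution chosen for the hippocampus, cerebellar Purkinje cells can be infected and yet unlit, probably because the triggering requirement differs among cell types.

Each method takes its settings from a strong responder and consequently scores weaker ones as zero.

**Worked case**

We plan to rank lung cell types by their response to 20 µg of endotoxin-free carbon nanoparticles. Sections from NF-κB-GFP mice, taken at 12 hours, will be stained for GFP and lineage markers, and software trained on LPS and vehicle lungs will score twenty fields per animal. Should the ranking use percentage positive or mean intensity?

The LPS training set is the prolific producer, and carbon-exposed cells are the unlit neurons. Both statistics are likely to sit at background, because this exposure can inflame the lung without detectable GFP in any cell type. Inadequate sensitivity is the probable explanation, and either ranking would merely order noise.

Unlike penicillin or vector, the carbon dose is the subject of study and cannot simply be raised. Base the ranking on qPCR instead. Purify type II cells and neutrophil-free macrophages in at least four independent preparations, and measure Cxcl1, Cxcl5, Tnf, Il1b and Nfkbia. Normalise to the mean Ct of Actb and Hprt, then calculate 2^(−ΔΔCt) against the same population from vehicle mice. Compare populations by reproducible induction across several genes, leaving GFP out of the criterion.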